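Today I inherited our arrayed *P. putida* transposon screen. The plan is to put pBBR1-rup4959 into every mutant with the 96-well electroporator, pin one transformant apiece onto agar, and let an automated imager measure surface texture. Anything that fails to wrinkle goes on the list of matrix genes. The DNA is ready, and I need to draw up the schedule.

That particular construct catches my eye: one laboratory saw it rearrange after electroporation, though not after conjugation. How often is unknown, but my imager would call a broken cyclase a hit. I'll deliver it by triparental mating instead, using an *E. coli* donor and a pRK600 helper, and score at least 50 exconjugants per strain. For smooth candidates, I'll compare the recovered plasmid's digest with our stock's, cure the strain, mate again, and score another 50. Only persistent smoothness that complementation reverses earns a gene its place on the list.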